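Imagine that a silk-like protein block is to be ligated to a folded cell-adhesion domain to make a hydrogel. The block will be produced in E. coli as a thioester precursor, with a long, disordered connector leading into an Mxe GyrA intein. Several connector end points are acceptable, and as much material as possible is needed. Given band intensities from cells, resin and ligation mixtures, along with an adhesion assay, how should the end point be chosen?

Follow one liter's protein through the process. Cells make E moles of fusion, a fraction S survives until harvest, R of that is recovered as thioester, L of that ligates, and F of the product functions. Thus:

Useful yield = E × S × R × L × F.

Each early cleavage leaves one free intein. After dividing band intensities by molecular mass, S is therefore intact fusion divided by the sum of intact fusion and free intein. Eluate and resin samples give R, ligations at matched concentrations give L, and the adhesion assay estimates F.

Choosing from a cleavage table assumes that the last residue fixes S and R. Yet in flexible linkers, the recommended Lys, Arg and Gln often have S near one half, and the discouraged Gly releases well. Moving the junction can lift S to about nine tenths.

That behavior is established in one multidomain protein, and results vary from lab to lab, so measure the terms for this material. Try several end points, compare Gly with the existing residue, and produce the one with the largest useful yield.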